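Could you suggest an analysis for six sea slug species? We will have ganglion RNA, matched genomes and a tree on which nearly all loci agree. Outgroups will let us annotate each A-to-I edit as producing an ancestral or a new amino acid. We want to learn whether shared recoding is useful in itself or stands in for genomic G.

An uncertain phylogeny is the common concern, but your loci agree well.

Be careful with that annotation, which records history when your question concerns current advantage. Having existed shows only that a variant was viable. Useful editing needs viable variants just as compensation does, so excluding ancestral restorations could hide adaptation, while a new residue might be better encoded permanently.

Use all sites, and calculate how many must prefer G if editability is worthless. Call ancestral editing without the descendant being tested. Multiply the number of synonymous sites edited above 10% by the recoding-to-synonymous ratio below 5%. This caps the strong recoding sites preferring A, provided weak sites prefer A and stronger unwanted editing is removed at least as effectively. Apply the background nonsynonymous A-to-G rate to that share and the synonymous rate to the remainder. Significantly fewer substitutions than the sum would support collective benefit.

Replacement results in cephalopods differ between labs, so check that yours survives separate changes to species sampling and the ancestral editing criterion.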